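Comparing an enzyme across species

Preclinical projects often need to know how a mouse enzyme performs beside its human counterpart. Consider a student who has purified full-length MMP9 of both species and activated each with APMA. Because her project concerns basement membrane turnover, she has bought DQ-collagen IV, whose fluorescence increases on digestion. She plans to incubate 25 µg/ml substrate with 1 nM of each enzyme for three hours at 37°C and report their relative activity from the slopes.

She should expect a rising human trace and a mouse trace indistinguishable from the blank, even if both preparations are active. The enzymes share only about 75% of their sequence, and the commercial collagen is human. Under these conditions, mouse MMP9 reportedly gives no detectable digestion, so the slope ratio would misrepresent its general activity.

A useful comparison requires a substrate that both cleave. One choice is a sensitive quenched peptide at 20 µM, starting near 0.06 nM human and 0.15 nM mouse enzyme. DQ-gelatin also serves. Dilute each enzyme serially to find where initial rate is proportional to concentration, then calculate (sample slope − blank slope) / enzyme concentration. The resulting comparison applies to that substrate.

Because the collagen observation is sparsely documented, verify it with two controls: human enzyme should digest the same collagen lot, and mouse enzyme should digest gelatin. Whether the cause is a species mismatch or generally weaker collagen IV cleavage is unknown. The observation cannot be extended to higher enzyme concentrations or to basement membranes in living mice.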